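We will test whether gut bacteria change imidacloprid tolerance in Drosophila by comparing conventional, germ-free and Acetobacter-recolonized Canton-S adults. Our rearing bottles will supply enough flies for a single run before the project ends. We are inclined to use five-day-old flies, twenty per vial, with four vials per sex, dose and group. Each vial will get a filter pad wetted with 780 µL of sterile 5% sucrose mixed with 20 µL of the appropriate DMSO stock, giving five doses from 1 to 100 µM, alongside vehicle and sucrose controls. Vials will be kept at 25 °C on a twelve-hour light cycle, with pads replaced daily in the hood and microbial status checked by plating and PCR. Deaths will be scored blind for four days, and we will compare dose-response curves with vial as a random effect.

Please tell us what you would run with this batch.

Adding 20 µL of stock to 780 µL of sucrose gives 2.5% DMSO in the flies' only food and water for four days. That is high enough to risk toxicity or reduced feeding, although I cannot say how much mortality it would cause in your stock. Germ-free and colonized flies can differ in energy reserves and stress tolerance, so a difference in solvent sensitivity could pass for a difference in imidacloprid tolerance. Vehicle controls would reveal outright deaths, but they could neither separate a solvent interaction from the insecticide's effect nor rescue your only batch. Imidacloprid is soluble enough that so much DMSO is unnecessary.

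The dose range is a less certain concern. Imidacloprid can immobilize adults well before it kills them, so 100 µM may leave the upper part of the mortality curve undefined, particularly in a protected group. With no second run, a higher top dose is probably worth more than the 1 µM point.

Other worries hold up less well. Five-day-old adults should generally survive four days on sucrose, and daily pad changes limit drying and degradation of the compound. Acetobacter may decline on this diet, but plating and PCR already address microbial status. Eighty flies per sex, dose and group, analysed with vial as a random effect, should reveal a substantial shift.

I would run the batch with DMSO reduced to 0.3% in every dose and vehicle vial, and with the five doses moved to 3, 10, 30, 100 and 300 µM. Adding 90 µL of stock to sterile sucrose for a final 30 mL, using stocks from 1 to 100 mM, makes enough of each dose for a day's 800 µL pads. Keep the rest as designed.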